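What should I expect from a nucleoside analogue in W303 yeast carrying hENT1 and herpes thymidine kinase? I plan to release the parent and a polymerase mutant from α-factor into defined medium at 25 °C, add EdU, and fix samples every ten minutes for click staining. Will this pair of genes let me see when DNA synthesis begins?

Best answer: A transporter with a single kinase is worth checking against the compound, because added genes help only if they supply the steps that the cell lacks for that molecule. The arrangement is a poor fit for araA and araC, for instance. On defined medium without thiamine, adenine, uracil and leucine, those get in unaided but need their first phosphate, so the two genes are better spent on human adenosine kinase and deoxycytidine kinase.

EdU is a thymidine analogue, which is exactly what your strain was designed for. The transporter improves its entry, and thymidine kinase provides an activity that yeast lacks. Expect little signal in arrested cells and rising nuclear fluorescence as they enter S phase. Use the strains as they are.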